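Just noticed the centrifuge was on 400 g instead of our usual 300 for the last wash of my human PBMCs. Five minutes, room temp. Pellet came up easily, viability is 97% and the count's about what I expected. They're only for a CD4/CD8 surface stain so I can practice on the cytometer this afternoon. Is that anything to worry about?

No, that's nothing to worry about. Five minutes at 400 g is a routine PBMC wash, and many labs use it as standard. An easily resuspended pellet, 97% viability and the expected count all say your cells are fine.

For this afternoon, a simple stain would go like this:

1. Put 0.5 to 1 million cells per tube in 100 µL of PBS with 2% FBS. Set aside an unstained tube and a single-stain control for each color.
2. Add CD4 and CD8 antibodies at the recommended amounts. Include CD3 if you have it, since monocytes are CD4-dim and some NK cells are CD8-dim.
3. Incubate for 20 to 30 minutes at 4°C in the dark, wash with 2 mL of buffer at either speed, and resuspend in about 300 µL.
4. Gate on lymphocytes, singlets and then CD3 if included, and collect at least 10,000 lymphocytes. Expect roughly twice as many CD4 as CD8 T cells, with plenty of donor variation.

Keep the spare cells on ice and make the unstained tube a generous one, because setting voltages while you're learning uses more sample than you'd expect.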